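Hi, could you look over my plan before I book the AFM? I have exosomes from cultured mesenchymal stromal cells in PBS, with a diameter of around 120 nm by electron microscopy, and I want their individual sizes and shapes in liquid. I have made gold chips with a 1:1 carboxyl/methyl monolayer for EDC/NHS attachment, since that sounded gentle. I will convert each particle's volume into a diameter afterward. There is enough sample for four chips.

Start with poly-L-lysine/glutaraldehyde mica instead. It sounds harsher, but you should get more exosomes, standing taller. Your chips could cut apparent diameters roughly in half, and volume conversion cannot recover vesicles that ruptured or were never caught.

Treat cleaved mica with 0.01% poly-L-lysine, then 0.2% glutaraldehyde, then 15 µL of sample, allowing 30 minutes and a PBS rinse for each. Scan it submerged that day.

This advice rests on little evidence, so spend one aliquot on gold too. Trust the surface whose sizes come closer to your electron microscopy.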